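Dear student,

Someone screening for antibiotics with luminous bacteria would assume that continued light means an ineffective compound. But when those bacteria are embedded in agar, a rim can survive around a potent producer, probably because the compound barely spreads that far. Adding them in broth exposes missed producers. What looks like a weak effect can be a failure of access. Now to your plan.

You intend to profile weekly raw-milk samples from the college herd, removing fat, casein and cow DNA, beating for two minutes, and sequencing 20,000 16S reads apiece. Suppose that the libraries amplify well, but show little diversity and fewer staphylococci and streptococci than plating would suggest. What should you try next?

Your count also depends on reaching something enclosed, and whatever stays enclosed contributes nothing. Cell walls are probably your agar, and these cocci your untouched rim. Both genera and Shannon diversity can read low while other bacteria fill the library, so you could wrongly dismiss the plates.

You cannot swap walls for broth, but you can weaken them. Before beating, incubate with lysozyme and mutanolysin at 37 °C, then proteinase K at 55 °C. Half an hour each is enough. Other groups report mixed outcomes, so compare replicate portions with and without digestion, judging proportions rather than yield. And don't assume that harder beating is better. Test 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s on a known whole-cell mixture of these cocci, Gram-negatives and Corynebacterium, and keep the more faithful setting.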